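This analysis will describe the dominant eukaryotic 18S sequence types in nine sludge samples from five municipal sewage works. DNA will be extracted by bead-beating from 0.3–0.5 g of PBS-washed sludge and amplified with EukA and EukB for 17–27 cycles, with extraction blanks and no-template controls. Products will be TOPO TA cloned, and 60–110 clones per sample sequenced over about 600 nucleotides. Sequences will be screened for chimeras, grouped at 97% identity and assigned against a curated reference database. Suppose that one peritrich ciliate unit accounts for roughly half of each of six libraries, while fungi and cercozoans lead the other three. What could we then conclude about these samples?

Your readout counts 18S gene copies that survive extraction, amplification and cloning, so it helps to ask how a peritrich could fill half a library without being a major sequence type in the sludge. Contamination should show in your blanks, and chimeras are unlikely to form one large, consistently assigned unit after screening. Washing removes much of the free DNA, while bead-beating and modest cycle numbers limit, without abolishing, lysis and amplification bias. Peritrichs are also normal residents of sludge flocs. If they were absent, you would expect other taxa to fill these libraries.

The small libraries could miss much of the diversity, but that hardly affects the leaders. With 60–110 clones, a share of 50% has a rough 95% sampling margin of 9–13 percentage points. A type making up 10% of the amplicons would almost always be seen, whereas one at 1% would often be missed. Chance cannot plausibly turn a minor type into half of six libraries, although close rankings in the other three could be uncertain.

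Gene copies also differ from cells. Ciliate macronuclei can carry tens of thousands of rDNA copies or more, against roughly tens to hundreds in many fungi. That is ample to let a minority of cells supply most of the sequences. It would undermine a claim about organism abundance, but your stated aim concerns sequence types.

You could conclude that one peritrich unit is the dominant recovered 18S type in six samples, and that the other three have different profiles led by fungal and cercozoan sequences. That meets your aim, bearing in mind that a 97% unit may include several related species. It would not show that peritrichs make up half the cells, biomass or activity, which needs microscopy or other direct measurements, or that undetected taxa are absent.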